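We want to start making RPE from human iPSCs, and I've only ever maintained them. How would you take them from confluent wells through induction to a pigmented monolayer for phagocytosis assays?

I'd use an adherent differentiation with nicotinamide, activin A and CHIR99021 in sequence, since the handling is close to what you already do. Allow three to four months to reach an assay.

Start with just-confluent, karyotypically normal iPSCs on Matrigel. Switch to DMEM with 20% KnockOut Serum Replacement, nonessential amino acids and 50 µM beta-mercaptoethanol, feeding every two days or sooner if it yellows.

- On days 0 to 7, add 10 mM nicotinamide to encourage eye field identity.
- On days 7 to 14, replace it with 100 ng/mL activin A to favor RPE.
- On days 14 to 42, replace that with 3 µM CHIR99021. Look for cobblestones and pigment around weeks four to six.
- Around day 42, enrich with TrypLE. Wash away the contaminating cells that lift first, then digest longer to collect the RPE. If pigment is patchy, pick those areas by hand.
- Strain and replate at 100,000 cells/cm² on Matrigel in 4% serum replacement medium, with 10 µM Y-27632 initially.
- After two to three weeks, freeze a bank and seed coated Transwells at the same density or higher. Mature them for six to eight weeks.

Before assaying, look for junctional ZO-1, expression of BEST1, RPE65 and MERTK, and resistance above roughly 200 Ω·cm². Pigment alone doesn't establish maturity.

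For phagocytosis, feed about ten FITC-labeled porcine or bovine outer segments per cell for three to five hours, with serum or MFG-E8 plus protein S to support uptake. Wash, then quench surface fluorescence with trypan blue. Include controls kept at 4 °C and without outer segments.

The commonest trap is sparse seeding or repeated passaging, which turns RPE fibroblastic, so assay by about passage three. Lines also vary, so start two or three. If activin is too expensive, simply withdraw FGF2 by switching to the base medium and pick pigmented patches after eight to twelve weeks, accepting a lower yield.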